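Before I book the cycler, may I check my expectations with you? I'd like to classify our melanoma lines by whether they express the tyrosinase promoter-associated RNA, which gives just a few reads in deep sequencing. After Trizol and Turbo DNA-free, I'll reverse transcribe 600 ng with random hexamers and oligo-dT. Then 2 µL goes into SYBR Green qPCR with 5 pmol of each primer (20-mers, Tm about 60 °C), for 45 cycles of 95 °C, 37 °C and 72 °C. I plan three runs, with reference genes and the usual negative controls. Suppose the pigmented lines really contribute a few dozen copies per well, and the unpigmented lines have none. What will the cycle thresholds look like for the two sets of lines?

Let me start with the real target. A few dozen copies should cross threshold at roughly cycle 32 to 35, so you need everything else in the well to stay quiet for at least that long. Will it? Your annealing step is 37 °C, about 23 degrees below the primers' Tm. At that temperature, short partial matches at the 3′ ends can prime, both between primers and across all that randomly primed cDNA. Once extended, those products carry perfect primer sites and amplify efficiently, and SYBR Green reports them all.

The unpigmented lines offer just as many wrong templates as the pigmented ones, and those vastly outnumber your target. DNase won't help with that. Your water and no-RT controls may reveal primer dimers, but could miss mispriming on cDNA, while the abundant reference genes may look fine. Three runs would just repeat the problem.

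I'd raise annealing to about 58 to 60 °C, ideally after a short gradient with one line of each type. Check melt curves and product size, and sequence the band once. If background persists, use a hydrolysis probe.

As written, expect both sets to give overlapping Cts, perhaps in the twenties to low thirties, mostly from non-specific products. You won't be able to classify the lines from those, so change the programme before you book.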